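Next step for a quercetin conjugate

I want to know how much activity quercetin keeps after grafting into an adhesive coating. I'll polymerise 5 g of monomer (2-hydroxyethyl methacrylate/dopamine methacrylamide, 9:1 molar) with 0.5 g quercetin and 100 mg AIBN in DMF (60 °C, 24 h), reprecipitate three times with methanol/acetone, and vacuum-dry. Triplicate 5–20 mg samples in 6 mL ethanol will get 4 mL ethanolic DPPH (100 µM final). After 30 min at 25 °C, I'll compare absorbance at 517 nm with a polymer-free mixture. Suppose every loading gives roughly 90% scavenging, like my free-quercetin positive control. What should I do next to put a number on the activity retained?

Let's start by counting what could reduce DPPH in that tube. The methacrylate chain and hydroxyethyl groups should do very little, but dopamine methacrylamide carries a catechol, the same kind of group that supplies much of quercetin's activity. Our polymer-free comparison can't separate the two.

Is there enough to matter? At 9:1, the average monomer mass is about 139 g/mol, giving roughly 0.7 µmol of catechol per milligram if the polymer follows the feed. Our smallest sample therefore holds about 3.5 µmol, against just 1 µmol of DPPH. Each catechol can reduce at least two radicals, so we have around a sevenfold excess of capacity without any quercetin. Some catechol will be oxidised, consumed during polymerisation or inaccessible, but this polymer should swell or dissolve in ethanol, and we need only about an eighth to react to explain the whole result.

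Then we have the flat response. Getting 90% across a fourfold range of loadings means the DPPH is essentially exhausted, with the remaining absorbance largely from its products. Matching free quercetin at that ceiling tells us nothing about relative potency. Dilution will fix this, but will still leave us measuring both antioxidants together.

So our next step is to make the same copolymer without quercetin, with identical polymerisation and washing, and check that its dopamine content is comparable. We then run both polymers and free quercetin through dilution series, starting at roughly 0.02–2 mg of polymer per tube, with DPPH-free blanks for colour and haze. From the linear regions, we calculate DPPH consumed per milligram. We also need the actual bound quercetin content, estimated by NMR or UV-visible absorbance after confirming that the washes are free of it, bearing in mind that grafting can alter its spectrum. Apparent retained activity is the difference between the polymer slopes, divided by bound quercetin per milligram, relative to free quercetin's slope. If that difference is lost in the catechol background, we need a dopamine-free pair of polymers. The present 90% can't show that any quercetin activity survived.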